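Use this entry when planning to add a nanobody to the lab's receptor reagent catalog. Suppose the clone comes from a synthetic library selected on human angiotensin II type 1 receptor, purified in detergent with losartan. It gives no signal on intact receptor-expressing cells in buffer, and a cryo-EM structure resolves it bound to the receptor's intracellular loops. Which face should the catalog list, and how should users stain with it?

A hasty entry reading "does not work on cells" would write off a binder that simply cannot reach its epitope. A blank stain is ambiguous when the epitope is unknown, because some nanobodies against this receptor bind the outside only with a particular antagonist present. Those clones need testing with several ligands before assignment. Here the structure directly places the epitope on the cytoplasmic face, so that testing is unnecessary.

1. Record the structure as the evidence for the assignment, because it shows where the nanobody binds and the blank stain does not.
2. Note that no signal is expected on intact cells, since the membrane keeps the nanobody away from the intracellular loops.
3. Try staining permeabilized cells to give it access. Check this before recommending it, because fixation or detergent can alter an epitope.
4. Treat receptor-negative cells identically, since permeabilization can raise background.
5. List the clone as a cytoplasmic-face binder, and approve it for permeabilized staining if the signal is receptor-specific.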